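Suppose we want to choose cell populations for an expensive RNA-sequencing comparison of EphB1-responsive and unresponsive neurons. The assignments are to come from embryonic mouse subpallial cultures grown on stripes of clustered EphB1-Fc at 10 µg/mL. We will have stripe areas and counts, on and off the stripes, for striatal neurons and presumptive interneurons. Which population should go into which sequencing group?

Start from what produces a count. If stripes cover a fraction a of the surface, N cells without a preference put about aN there. With n observed on stripes, define E = n/(aN), so that an even spread gives one. Pooled E is the cell-weighted average of the populations' values, so opposite preferences can cancel. Calculate it separately for each.

Next, E depends on the coating as well as the cell. At 10 µg/mL with 30 µg/mL clustering antibody, interneurons fall below one and striatal neurons sit near one. At 50 µg/mL with 80 µg/mL antibody, interneurons stay below one while striatal neurons exceed it. One population's repulsion therefore cannot validate another's negative result.

Measure E on both coatings in parallel, each against Fc alone matched for molarity and antibody, and trust shifts where those controls stay even.

Finally, E records position, and detection can occur without moving it: striatal neurons have less phosphorylated Src even on the weaker stripes. Sequencing them as nonresponders would mislabel the comparison. Redesign it around two populations that respond differently.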